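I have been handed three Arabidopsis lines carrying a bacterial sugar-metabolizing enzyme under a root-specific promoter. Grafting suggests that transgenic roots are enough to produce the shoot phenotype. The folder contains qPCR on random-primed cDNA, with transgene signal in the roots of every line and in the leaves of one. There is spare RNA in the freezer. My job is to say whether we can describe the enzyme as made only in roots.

I cannot settle this from the promoter or the grafts, since neither tells me where RNA occurs. I remember the mouse example: RIP-OVAhi thymus gives Ova signal only in mature medullary epithelium, yet RIP-mOVA gives it in several antigen-presenting subsets, dendritic cells included. Antisense RNA is a plausible, unproven explanation. My plants may differ, but my random primers would also copy either strand.

First I will express the leaf transgene signal and a native root marker relative to roots as 2^(−ΔΔCt). A large excess of transgene would argue against stray root material.

The spare RNA matters most. I need one reverse transcription with the reverse primer for sense copies (S), one with the forward primer for antisense copies (A), and one with enzyme alone for self-priming. If self-priming is substantial, I will use tagged primers. Standard curves will give me background-corrected S and S/(S+A), which I will check by in situ hybridization.

If the leaves contain sense RNA, I cannot call that line root-restricted. The two lines with negative leaves gain little from strand testing.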